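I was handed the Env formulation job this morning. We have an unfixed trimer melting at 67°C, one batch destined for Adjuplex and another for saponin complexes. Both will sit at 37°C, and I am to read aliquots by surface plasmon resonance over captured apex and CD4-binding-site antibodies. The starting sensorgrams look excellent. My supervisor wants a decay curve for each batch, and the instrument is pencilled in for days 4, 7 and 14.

I must move the Adjuplex sampling forward to 0, 2, 6, 12, 24, 48 and 72 hours. Carbomer-lecithin can wipe out binding by day three despite that melting temperature, so the current bookings might catch only baseline. Saponin should leave about half at a week and can keep its slots.

I expect both antibodies to lose signal together, so their ratio won't help. I'll plot each as a percentage of its untreated starting response, within the linear range, and inject late samples minimally diluted against adjuvant blanks. Few trimers support these timings, so I'll pilot first.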